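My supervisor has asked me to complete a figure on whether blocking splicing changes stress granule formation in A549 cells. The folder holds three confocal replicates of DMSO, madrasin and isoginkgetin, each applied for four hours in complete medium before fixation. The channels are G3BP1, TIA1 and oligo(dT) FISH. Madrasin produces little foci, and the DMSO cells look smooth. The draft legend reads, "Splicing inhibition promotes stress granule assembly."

That legend could have the direction backward. If a drug prevented assembly, how would I see it against DMSO cells that have nothing to lose? And those three channels cannot distinguish stress granules from other RNA-protein assemblies.

First I need to know what the foci are. With arsenite granules as my reference, I will check eIF3b, eIF4B and RPS6 enrichment one at a time, using line scans across G3BP1 foci. Then come cycloheximide at 100 μg/ml for 30 min, ISRIB pretreatment at 5 μM for 3 h, and the ratio of phosphorylated to total eIF2α. I expect madrasin foci to miss all three proteins, survive both treatments and arise with no change in that ratio. One negative would not settle it, as noncanonical granules exist. Until shown otherwise they are "stress-like granules", with no established link to splicing.

Next is the experiment the figure really depends on. Every pretreatment, DMSO included, gets paired wells with and without 0.25 mM arsenite during the final 30 min. Nearly all DMSO cells should respond, whereas 100 μM isoginkgetin for 4 h should leave very few able to. Those conditions rest mainly on a single cancer line, so I will try a range of doses and times. I will score area as well as percent positive, since granules may shrink before vanishing, and nest areas within replicates. Then I will confirm with pladienolide B (0.5 μM, 6 and 24 h), SF3B1 siRNA, and thapsigargin in place of arsenite.

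Last comes the explanation, probably too little cytoplasmic mRNA. Does arsenite still induce eIF2α phosphorylation? Does cytoplasmic FISH signal drop? Does washout bring granules back? Does ethynyluridine reveal a transcription block, which could suppress them too? Transfected mRNA should give a partial rescue, but I need transfected, unstressed wells, because mRNA alone can give granules in up to half the cells.

Today's legend becomes "Madrasin induces puncta containing G3BP1, TIA1 and poly(A) RNA."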